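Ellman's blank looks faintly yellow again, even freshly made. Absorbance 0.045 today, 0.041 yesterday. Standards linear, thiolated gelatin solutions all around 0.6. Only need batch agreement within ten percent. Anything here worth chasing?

No, that's a normal Ellman's blank. DTNB is faintly yellow even when fresh, and the 0.004 difference is under one percent of your sample signal, well inside your ten percent tolerance. Keep subtracting the same day's blank, read everything after the same incubation time, and carry on comparing batches.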